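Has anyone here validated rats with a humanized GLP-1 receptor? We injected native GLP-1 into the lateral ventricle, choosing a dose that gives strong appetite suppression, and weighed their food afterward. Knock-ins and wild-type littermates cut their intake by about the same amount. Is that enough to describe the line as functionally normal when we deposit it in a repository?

Not yet, because plenty of agonist, even the native one, can get a full response from a less sensitive receptor. Titrate GLP-1 downward in wild-type littermates, in three- to fivefold steps, to the smallest reliably effective dose. Doses from other receptors will not transfer. Compare genotypes using vehicle, that dose and roughly five times more GLP-1, and test the genotype-by-dose interaction. A shortfall that the larger dose erases indicates reduced sensitivity. If both doses produce maximal suppression in both genotypes, go lower before you label the rats normal.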